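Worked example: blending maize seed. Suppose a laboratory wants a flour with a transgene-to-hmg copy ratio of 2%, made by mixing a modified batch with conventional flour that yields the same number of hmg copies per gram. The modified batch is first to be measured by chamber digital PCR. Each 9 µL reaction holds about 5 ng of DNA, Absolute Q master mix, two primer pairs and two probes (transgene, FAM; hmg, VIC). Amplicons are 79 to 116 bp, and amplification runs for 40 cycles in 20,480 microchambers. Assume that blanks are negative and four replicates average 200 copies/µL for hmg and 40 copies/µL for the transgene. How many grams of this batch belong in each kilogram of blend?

The batch has a copy ratio of 40/200, or 20%, so reaching 2% suggests a tenfold dilution.

Could seed genetics upset this? Maize embryo and endosperm carry different parental contributions, so a copy ratio need not equal the percentage of modified seed by mass. That would matter if the target were a mass percentage. Here, both target and measurement are copy ratios, so zygosity and tissue composition are already included in the 20%. Because both flours yield equal hmg copies per gram, the ratio falls in direct proportion to the batch's share of the blend.

The tenfold dilution holds: each kilogram needs **100 g of the modified batch** and 900 g of conventional flour.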